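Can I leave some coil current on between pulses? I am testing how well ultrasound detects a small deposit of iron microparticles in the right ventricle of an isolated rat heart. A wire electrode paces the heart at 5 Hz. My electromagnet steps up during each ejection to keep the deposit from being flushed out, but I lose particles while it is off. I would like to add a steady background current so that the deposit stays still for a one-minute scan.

Yes, add the background current. A holding field causes trouble when loose particles are themselves meant to trigger the beats. In that case the field must be off for most of each cycle, apparently so that they can loosen and strike the wall afresh. Your beats come from an electrode, so pinning the particles takes away no stimulus that you need, and a stationary deposit suits your scan. Raise the baseline until the deposit looks stable on ultrasound, and check that the coil does not overheat over the full minute.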